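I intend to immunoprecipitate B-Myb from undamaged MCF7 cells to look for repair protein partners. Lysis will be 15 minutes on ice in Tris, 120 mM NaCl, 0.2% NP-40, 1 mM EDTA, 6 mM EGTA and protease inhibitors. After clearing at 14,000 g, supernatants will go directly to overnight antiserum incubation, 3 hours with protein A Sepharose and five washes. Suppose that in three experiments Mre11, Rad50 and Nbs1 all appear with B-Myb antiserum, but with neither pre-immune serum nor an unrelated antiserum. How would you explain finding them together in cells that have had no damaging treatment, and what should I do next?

I don't need damage to explain this. Mre11, Rad50 and Nbs1 form a standing complex, and B-Myb is most abundant around S phase, when that complex also attends normal replication.

What differs between my sample and the control sera? Only the B-Myb precipitate is sure to contain a DNA-binding protein, so bridging by DNA would not cancel. But that needs enough soluble fragments carrying both partners. With brief, mild lysis, no sonication, chelators suppressing nucleases and a clearing spin, I expect nearly all the chromatin to be in the pellet. Bridging is possible, but I think it the less likely explanation.

The antiserum could also recognise one subunit directly and bring down all three, which the controls would miss. That requires a particular cross-reaction, so I rank it lower too.

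My reading is that some B-Myb associates with the MRN complex without induced damage, though not necessarily directly. Next I would do the reciprocal Nbs1 or Mre11 precipitation and repeat the original after B-Myb knockdown, including samples with ethidium bromide or Benzonase, the latter in chelator-free buffer with magnesium. I expect the association to survive DNA removal. I would then map the contact with purified fragments and ask whether irradiation changes it.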